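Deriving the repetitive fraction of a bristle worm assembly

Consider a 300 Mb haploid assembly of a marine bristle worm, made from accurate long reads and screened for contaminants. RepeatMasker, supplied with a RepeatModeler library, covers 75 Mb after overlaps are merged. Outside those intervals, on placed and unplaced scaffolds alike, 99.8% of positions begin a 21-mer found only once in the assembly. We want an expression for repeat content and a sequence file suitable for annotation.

Repeated DNA arises by copying, which leaves related sequences either scattered through a genome or lined up head to tail. Either arrangement makes short words recur. We can use this to decide what belongs in the total.

1. Let G be the assembly length, and let M be the set of positions covered by RepeatMasker. Its library mainly supplies scattered elements, and its internal search supplies tandem repeats with short units.

2. Let T be the positions in tandem arrays. Arrays with longer units can evade both searches, so T need not lie within M.

3. Each base must count once. The repetitive fraction is therefore R = |M ∪ T| / G = (|M| + A) / G, where A is the number of tandem bases outside M.

4. In a satellite-rich assembly, A can be comparable to |M|. One then measures it by hardmasking interspersed repeats and running Tandem Repeats Finder, and uses the union for both the total and the softmask.

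5. A large A has an observable consequence. Long arrays contain many similar copies, so a substantial share of their 21-mers recur, even when mutations distinguish the copies. The sequence outside M would contain many nonunique words.

6. Here only 0.2% of the remaining 225 Mb begins a recurring word, or about 0.45 Mb. A few short or heavily decayed repeats could go unnoticed, but extensive arrays of similar units are absent. We can neglect A.

7. The expression reduces to the usual one: R ≈ |M| / G = 75 / 300 = 25%.

8. The mask likewise reduces to M. Write it as zero-based BED, run `bedtools maskfasta -soft` on the original assembly, and proceed to annotation.

This argument concerns positions and says nothing about their labels. Another pipeline could cover equally many interspersed bases while calling a different share LINEs, so class percentages are best given as ranges across pipelines.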